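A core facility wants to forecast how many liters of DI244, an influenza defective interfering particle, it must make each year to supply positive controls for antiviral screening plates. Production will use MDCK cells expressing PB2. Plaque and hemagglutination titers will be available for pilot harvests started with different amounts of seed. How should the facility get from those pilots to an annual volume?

Base the forecast on measured suppression, using material produced at about 0.01 plaque-forming units per cell.

To see why, write the particle total as N = D + E, where D counts particles carrying the defective segment and E counts any without it. Hemagglutination follows N. Plaques on PB2 cells do not certify D either, since the cells provide that segment's missing protein. Neither titer therefore fixes potency. Production at 0.0001 gives normal titers, much less interfering RNA and over tenfold weaker suppression, perhaps because E expands. RNA is also insufficient, since production at 0.1 preserves it while weakening suppression.

The needed quantity must consequently come from virus yields. Treat non-complementing cells with 125 μL of harvest per million cells, or with medium. Challenge at multiplicity 0.01, because 10 hides differences, and count 24-hour yields by plaque assay on non-complementing cells. Then S = control yield / treated yield.

Take the pilot with the largest S and test dilutions to find the volume per well, v, that gives your required suppression. Plan to produce v times the annual number of control wells.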